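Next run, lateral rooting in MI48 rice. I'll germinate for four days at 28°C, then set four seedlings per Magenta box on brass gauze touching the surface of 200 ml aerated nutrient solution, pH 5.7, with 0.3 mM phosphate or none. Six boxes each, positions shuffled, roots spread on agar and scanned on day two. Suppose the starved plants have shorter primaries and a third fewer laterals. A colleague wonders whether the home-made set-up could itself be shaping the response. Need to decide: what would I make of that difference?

The part I'd look at is the brass. It is a copper and zinc alloy, and it will corrode where it touches aerated solution at pH 5.7. Copper can inhibit rice root growth at around micromolar levels, and 1 µM in 200 ml is only about 13 µg. Gauze could readily shed that in two days, with the roots touching the source.

Having brass in every box doesn't cancel this. Phosphate inhibits corrosion and can tie up copper and zinc as poorly soluble salts, so the phosphate-free boxes probably deliver more metal. Shuffling positions won't help, because the exposure follows the treatment.

Meanwhile, six-day-old rice still draws heavily on seed phosphorus, so two days without phosphate should be a mild stress. Rice also often maintains or lengthens its primary root under low phosphate. Shorter primaries fit metal injury better, and a shorter root could itself carry fewer laterals.

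I wouldn't read the difference as a phosphate starvation response, as unequal metal toxicity is the likelier explanation. Switch to nylon or polypropylene mesh, keeping brass at both phosphate levels in a few boxes. Measure dissolved copper and zinc on day two, and score laterals per centimetre. Credit phosphate only with the difference that persists on plastic.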